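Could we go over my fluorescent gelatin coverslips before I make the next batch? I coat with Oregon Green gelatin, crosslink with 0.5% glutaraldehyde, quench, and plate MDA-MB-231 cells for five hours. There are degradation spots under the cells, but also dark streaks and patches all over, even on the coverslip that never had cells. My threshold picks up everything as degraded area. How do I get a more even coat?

Your cell-free coverslip points to uneven spreading, drying or scratches during coating.

1. Wash coverslips in 20% nitric acid for 30 minutes and rinse thoroughly.
2. Apply 50 µg/mL poly-L-lysine for 20 minutes, wash, then use your glutaraldehyde for 15 minutes and wash again, before adding gelatin.
3. Warm 0.2% gelatin (one part labelled to eight unlabelled) to 37°C and spin out aggregates.
4. Invert each coverslip onto an 80 µL bubble-free drop on Parafilm for ten minutes in the dark, then float it off with PBS.
5. Quench in fresh 5 mg/mL borohydride, dislodging bubbles. Keep the surface wet and away from pipette tips.

Check one before plating. If streaks persist, try glass-bottom dishes, which need less handling. For existing images, count only small spots within cell outlines.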